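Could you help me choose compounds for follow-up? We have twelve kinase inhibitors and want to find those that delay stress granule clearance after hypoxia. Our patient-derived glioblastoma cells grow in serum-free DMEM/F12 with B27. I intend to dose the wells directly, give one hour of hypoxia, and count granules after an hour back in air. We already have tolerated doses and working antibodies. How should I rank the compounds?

A quick ranking could label a useful inhibitor inactive because there were never any granules to clear. Your medium carries around 0.5 mM sodium pyruvate, which can keep them from forming during hypoxia.

Secure induction first. An hour before exposure, wash every well into serum-free, high-glucose DMEM that has glutamine but lacks pyruvate, adding inhibitor or vehicle at that point. Handle a normoxic plate the same way. Halve the volume just before gassing, flush for ten minutes to below 1% oxygen, and allow one hour altogether. Most cells may then respond, but support comes from very few lines. Pilot this against your usual medium and a 1 mM pyruvate add-back before spending compounds.

For the screen, fix separate plates immediately and after 15, 30, 60 and 120 minutes of recovery. Score double-labeled cytoplasmic foci in at least 100 cells per condition, in triplicate. Vehicle granules should largely disappear by half an hour. Rank inhibitors by how slowly the positive fraction falls from its own starting value, and flag any that induce granules in normoxia.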